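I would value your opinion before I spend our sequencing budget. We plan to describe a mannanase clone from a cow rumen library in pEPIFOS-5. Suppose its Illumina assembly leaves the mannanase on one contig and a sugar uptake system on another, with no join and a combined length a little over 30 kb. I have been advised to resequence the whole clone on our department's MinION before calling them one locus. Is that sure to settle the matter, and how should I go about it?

Yes, long reads will resolve the construct, provided that they span whatever lies between the contigs and you keep the vector in the assembly. Without them, you risk describing a locus that does not exist. Rumen clones in pEPIFOS-5 can be single circles carrying two separate inserts between two full backbones, and a total like yours fits that arrangement. Your mannanase and uptake system need not even share an organism.

1. Restreak the clone and prepare fosmid DNA from one colony. Handle it gently, because you need reads comfortably longer than the backbone.

2. Sequence it on the MinION and assemble the complete circle. Turn off vector removal. This matters most, since the position of the vector is the answer you are paying for.

3. Inspect individual reads. In a double construct, you will find reads passing from one insert through a whole backbone into the other. In an ordinary clone, reads will join the contigs without intervening vector.

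4. Confirm the assembly by digestion with an enzyme that cuts the inserts but not the vector, comparing the bands with those predicted. An enzyme that cuts within vector can give identical fragments from a double circle and two separate fosmids.

5. While waiting, count the contig ends that adjoin vector, using untrimmed short-read data from a restreaked colony. A known single-insert control should show two. If all four of yours do, treat the contigs as unlinked, although this cannot tell one double circle from two fosmids. If only one end of each does, with good coverage at all four, one interrupted insert is likely, and you should confirm it by sequencing a PCR product across the gap.

Book the run and report linkage as unknown meanwhile. If the contigs join without vector, describe one insert. If backbones divide them, annotate and classify each separately, and subclone to establish which confers the mannanase activity.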